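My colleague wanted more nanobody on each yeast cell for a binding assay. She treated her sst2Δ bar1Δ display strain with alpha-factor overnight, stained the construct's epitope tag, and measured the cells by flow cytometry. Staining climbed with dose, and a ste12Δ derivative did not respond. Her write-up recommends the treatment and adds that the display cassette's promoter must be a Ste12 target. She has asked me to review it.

The staining was measured per cell in a pheromone-sensitized strain. Such cells can display around threefold more protein regardless of promoter, with the same dependence on dose and Ste12 as true induction.

Her uncorrected yield stands, because the extra nanobody is real. For the promoter claim, she should subtract the signal of equally treated, stained, nondisplaying cells, divide by side scatter, and recalculate the fold change. Matched cassettes with constitutive promoters should then read about one. Only a clear excess over those suggests regulation, which mRNA measurements should confirm.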